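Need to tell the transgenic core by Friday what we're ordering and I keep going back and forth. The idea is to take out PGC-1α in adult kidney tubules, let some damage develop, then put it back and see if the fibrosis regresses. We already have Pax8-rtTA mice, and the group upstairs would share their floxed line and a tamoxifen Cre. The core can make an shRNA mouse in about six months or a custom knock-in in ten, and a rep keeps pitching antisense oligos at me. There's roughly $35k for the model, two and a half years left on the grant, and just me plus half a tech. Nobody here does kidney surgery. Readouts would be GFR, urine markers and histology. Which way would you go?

I'd order the Tet-inducible shRNA mouse and cross it to your Pax8-rtTA. Dox knocks PGC-1α down in tubules and withdrawal lets it return. Floxed deletion is permanent, the knock-in leaves little time after breeding, and antisense oligos also hit liver and wash out slowly. Expect first cohorts in about a year.

- Have several hairpins screened in tubular cells first, and order the best two if affordable, as GFP-linked, single-copy Col1a1 insertions.
- Import an existing control shRNA line and give it identical dox, typically 625 mg/kg chow.
- Dox inhibits mitochondrial translation and may harm deficient tubules while sparing controls, so regression after withdrawal could be drug relief. Evidence is mixed, so check early by comparing injured knockouts from upstairs with and without dox. If dox worsens them, you'll need to restore near-normal PGC-1α while dox continues, with withdrawal as a comparison.
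- Pilot two weeks on and two to four weeks off to confirm knockdown and recovery.

The main risk is that PGC-1α loss alone causes little fibrosis, since tubular knockouts are fairly normal at baseline. Plan on a nonsurgical injury, such as 0.2% adenine diet for two to three weeks, and work out the dose while the mouse is being made. After stopping adenine, compare continued dox with withdrawal for four to eight weeks. Collect a group at the switch, or you can't distinguish regression from slower progression. Transdermal FITC-sinistrin gives you serial GFR without surgery.

Before Friday, ask whether the quote includes hairpin validation, and whether an shRNA-resistant rescue transgene, activated by the tamoxifen Cre, could be made in parallel within budget. If no hairpin works well, cross an existing tetO-PGC-1α line to Pax8-rtTA and test whether raising expression after injury reverses fibrosis.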